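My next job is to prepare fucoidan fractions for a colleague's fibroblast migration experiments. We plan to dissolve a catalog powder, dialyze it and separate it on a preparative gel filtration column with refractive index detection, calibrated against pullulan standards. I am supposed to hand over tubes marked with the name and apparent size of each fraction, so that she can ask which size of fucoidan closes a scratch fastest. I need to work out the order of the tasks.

A hasty set of labels would call each peak fucoidan when all I had measured was where it eluted. One product sold under that name looks like a 10 kDa polymer by SEC-MALS and has carbohydrate infrared bands, but it contains mannitol as its sole detectable sugar, no detectable fucose and barely any sulfur. Whether it would fool my column is unproven, but elution volume cannot identify a sugar either.

So I start with the untouched powder. If ATR-FTIR shows no sulfate band around 1210–1260 cm⁻¹, I stop. A band is not sufficient, as material rich in glucose can have one. Next I hydrolyze 10 mg (2 M trifluoroacetic acid, 120 °C, 2 hours), dry it, redissolve it and run HPAEC-PAD sugar analysis with mannitol in the standard mix. Combustion analysis gives me 2.25 × (%S/%C), the sulfates per six-carbon sugar if all sulfur is bound sulfate. A value approaching one is reassuring, and 0.1 is not.

I will begin dialysis only once I see plenty of both fucose and sulfate.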